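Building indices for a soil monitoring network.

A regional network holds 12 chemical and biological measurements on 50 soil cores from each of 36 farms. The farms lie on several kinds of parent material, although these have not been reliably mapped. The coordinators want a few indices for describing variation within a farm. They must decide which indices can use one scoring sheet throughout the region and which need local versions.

A regional index requires a component whose loadings hold on every farm. It is tempting to run 36 PCAs and keep components whose Tucker congruence reaches .95. However, each solution carries its own sampling error, and rotation may leave regional and local patterns entangled. Even with rotation to maximal congruence, exact sharing can be missed about half the time. The network would then write local sheets it does not need.

Common and cluster-specific simultaneous component analysis makes the decision more directly, by requiring identical loadings and measuring the sacrifice in fit.

Begin by standardizing within farms and choosing Q components from soil knowledge. If you rely on a scree plot, carry its second choice forward too. Represent farm i in cluster k as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ, with Q−s regional columns in C and s local columns in Bₖ. Choose the number of clusters by a scree test on models with s = Q.

For a given partition, initialize C from the pooled cores and Bₖ from cluster residuals. Decompose Xᵢ[C, Bₖ] = UDVᵀ by SVD, giving scores Fᵢ = √50·UVᵀ. Regress all data on the regional scores to renew C, and each cluster's data on its local scores to renew Bₖ. Iterate to convergence, reassign farms to their best-fitting clusters, and refit until membership settles. Retain the best result from 25 random partitions and one taken from the all-specific model.

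Now compute the proportion of variance explained, R(s), for each s from 0 to Q. Select the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], which marks where further local freedom buys little. Examine the curve for the endpoints, which the ratio cannot select.

Rotate C and each Bₖ separately. Base regional indices on C and local ones on Bₖ.

Before issuing sheets, compare starts and adjacent models. When every count is estimated, expect the whole model to be right only about half the time. Similar local patterns may be labeled regional, and correlations between regional and local scores cannot be represented.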